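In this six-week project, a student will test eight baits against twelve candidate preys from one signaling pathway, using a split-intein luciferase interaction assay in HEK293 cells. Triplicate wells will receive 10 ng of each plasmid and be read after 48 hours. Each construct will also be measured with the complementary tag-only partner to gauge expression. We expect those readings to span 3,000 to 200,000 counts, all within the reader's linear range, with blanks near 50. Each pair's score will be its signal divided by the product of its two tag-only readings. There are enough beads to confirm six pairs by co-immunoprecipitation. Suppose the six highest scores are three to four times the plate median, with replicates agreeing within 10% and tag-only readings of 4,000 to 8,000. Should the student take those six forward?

The replicates agree within 10%, so pipetting scatter is unlikely to explain a threefold excess. The reader is linear, and a blank of 50 is only about 1% of the tag-only readings, so I trust those measurements too.

What bothers me is where the winners sit. Expression readings are expected to span 3,000 to 200,000, yet all six pairs use constructs between 4,000 and 8,000. Dividing by the product is fair only if the signal from a noninteracting pair is proportional to that product. That is reasonable for random encounters between dilute partners, and 10 ng of plasmid helps. But intein splicing is irreversible, and over 48 hours the yield could become limited by the scarcer partner. Any background that doesn't scale with both partners would also be overcorrected.

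Could that be large enough to matter? As an illustration, I'll compare two noninteracting pairs, one with both readings at 6,000 and one with both at 24,000. Their denominators differ sixteenfold. If signal follows the limiting partner, it differs only fourfold, and the dimmer pair scores four times higher. That is the size of these hits, and such a bias would reproduce in every well.

The six could still be real, but the plate median cannot tell me, and testing them would use all the beads. The 96 pairs already contain a free check, provided most are noninteractors: I can see how signal actually depends on expression and whether these six exceed similarly expressed pairs.

I would not take them forward on this ranking. The student should first make a robust fit of log blank-subtracted signal against the two log tag-only readings, then give the beads to the six pairs reproducibly furthest above that fit, including any original hits that survive. I am confident the reanalysis is warranted, though expression bias remains a risk until the fit is seen.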